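Dear student,

When does a treatment stop counting as a treatment?

Mice of one common strain learn to fear a tone more readily after watching others receive it with a shock. House the watchers alone from the day before, and they later freeze less, though the training is identical. Nobody knows why.

Nematodes reared at 20°C respond to heat shock by forming large granules of RNA and protein in the gonad core. Reared at 24°C, they seldom do, possibly because they have acclimated. For both animals, conditions before the test help decide its outcome. Now consider your project.

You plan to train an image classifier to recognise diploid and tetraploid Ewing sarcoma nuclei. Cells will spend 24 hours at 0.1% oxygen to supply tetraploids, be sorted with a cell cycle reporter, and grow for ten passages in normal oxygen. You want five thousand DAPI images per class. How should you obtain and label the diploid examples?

Any label assigned at sorting would be ten passages old when used, and an earlier experience can keep acting throughout such a gap. Your hypoxic day is the solitary cage or the warm incubator, though no shared mechanism is implied. It also differs in that an immediate inspection misses the effect. In one Ewing line, exposed diploids begin with normal nuclei, which come to resemble the tetraploids' over six to ten passages, perhaps because divisions fail. You could end up teaching the classifier that large nuclei are diploid.

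The sorter cannot remove that history. Take your diploid examples from a never-hypoxic culture, whose nuclei keep their size, sorted and passaged alongside the rest. Measure all fractions at the start and every few passages. At passage ten, run DNA cytometry on each, and only then assign the labels.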